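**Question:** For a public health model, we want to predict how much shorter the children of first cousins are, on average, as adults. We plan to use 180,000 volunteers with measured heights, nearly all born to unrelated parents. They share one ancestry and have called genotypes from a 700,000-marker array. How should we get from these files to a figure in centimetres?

**Best answer:** You'll be extrapolating a slope whose predictor stands in for something you can't observe. Whenever a stand-in varies for reasons unrelated to the outcome, the points spread sideways and the fitted line flattens.

What you can't observe is homozygosity at harmful recessive variants, which are probably mostly rare. A frequency-based score such as F_UNI also counts chance homozygosity at common SNPs, and among people with unrelated parents that can be much of its variance. If it is half, you could predict only half the true height loss.

Use F_ROH instead. Long runs of homozygosity are inherited from a shared ancestor, so even untyped rare variants inside them are homozygous. Remove SNPs below 5% minor allele frequency, and SNPs or people with over 3% missingness. Without imputing or pruning, call autosomal runs of at least 1.5 Mb and 50 SNPs, and divide each person's total kilobases by 3,000,000. Regress height on this, age, sex and ten principal components, then multiply the slope by 0.0625.

Labs' results on these estimators are mixed, so also fit both together and check that F_ROH carries most of the effect.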